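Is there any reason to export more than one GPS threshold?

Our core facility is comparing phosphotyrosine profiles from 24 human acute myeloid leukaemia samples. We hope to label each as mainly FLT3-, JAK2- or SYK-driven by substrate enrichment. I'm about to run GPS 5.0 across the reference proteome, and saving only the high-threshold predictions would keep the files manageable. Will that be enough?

Save all the scores. With GPS 5.0 tyrosine models, stricter filtering makes even distantly related kinases look more alike, possibly because they all rank the same well-known sites highest. That could blur your three labels.

Using known phosphotyrosines, compare the 15%, 9% and 4% false-positive settings. For each, calculate pairwise Jaccard indices (sites in both sets divided by sites in either) and count kinases scoring about 0.5 or higher with another. Keep the setting with the lowest count and workable coverage, most likely 15%. Kinases that stay that similar should share a label.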